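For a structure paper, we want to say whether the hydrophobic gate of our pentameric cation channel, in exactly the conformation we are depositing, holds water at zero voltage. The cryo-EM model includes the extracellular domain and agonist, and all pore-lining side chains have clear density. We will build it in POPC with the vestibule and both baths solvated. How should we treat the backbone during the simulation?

Misplaced side chains are the usual threat to a wetting calculation, but yours are well resolved.

The natural choice is to restrain the backbone, which also preserves any narrow passage far from the site of interest. That matters when the answer is a rate of flow. In conductance calculations, tight extracellular fenestrations held this way restrict ion supply and falsely depress inward current.

Your fenestrations may be tight too, but you are asking about equilibrium water occupancy in one specified conformation. With water on both sides of the gate, the rate of ion delivery does not decide that, and letting the backbone wander would give you a different conformation.

Restrain it to the deposited coordinates throughout, at about 5 kcal/mol/Å². Equilibrate the lipids and solvent, run a few replicates, and report water density along the pore.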